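Dear colleague,

On a protein family tree, the slowest-changing sequences sometimes sit together with excellent statistical support, although they may not be close kin. Probably the fast-changing ones attract each other, leaving the rest united by ancestral residues. A method meant to report kinship also responds to speed.

Brain imaging has a similar difficulty. Water diffusion in white matter is read as damage, and it can be higher in people with less of certain proteins in their spinal fluid. But large fluid cavities may both contaminate the images and dilute the proteins. In each case, a group may stand out through a trait that nobody meant to score.

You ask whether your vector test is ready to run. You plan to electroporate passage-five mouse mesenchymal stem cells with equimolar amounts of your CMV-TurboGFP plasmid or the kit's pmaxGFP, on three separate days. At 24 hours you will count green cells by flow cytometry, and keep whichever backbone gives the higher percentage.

Your score also has a second input. Whenever we count things that cross a threshold, stronger signals are counted more often. Brightness is to your percentage what speed is to the tree, or cavity size to the scan, because dim expressers vanish into autofluorescence. Your plasmids encode different proteins, and TurboGFP happens to give the weaker signal, so you could discard a perfectly good backbone. Unlike the imager, who must adjust statistically, you can remove the difference physically.

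Please do that first. Although the two GFPs are close relatives, replacing the kit's with TurboGFP lowers both brightness and percent positive, possibly because the kit's protein forms stable aggregates. Move your reporter, with its translation start context, into the control backbone. Run all three plasmids at equimolar doses, gate on a nonfluorescent plasmid, and compare percentage and intensity within each day. Choose your backbone from the two that carry TurboGFP.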